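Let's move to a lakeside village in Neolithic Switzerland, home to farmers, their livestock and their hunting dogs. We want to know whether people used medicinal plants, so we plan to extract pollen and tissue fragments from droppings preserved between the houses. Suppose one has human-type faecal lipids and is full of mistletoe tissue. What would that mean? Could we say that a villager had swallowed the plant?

First we need to establish who did the swallowing. At Neolithic and Bronze Age settlements in Britain, droppings that lipids call human can be loaded with dog DNA. Perhaps dogs made them, or perhaps the DNA came from food or contamination. We can't assume the same of a Swiss lakeshore, so treat it as a risk to test before overturning any identification.

Take the inside of the dropping, the mud next to it and a blank. Shotgun sequence them, starting with two to four million reads, then compare dog with human and look for ancient damage in each.

Damaged human DNA with little dog supports our villager. If the dog DNA is undamaged, or the blank matches it, think contamination. If it's equally abundant in the mud, we can't decide. If there's barely any host DNA, we say we have only the lipids.

And if ancient dog DNA towers over the human DNA and the controls? Then we report both results, write "possibly canine", and leave that mistletoe out of our account of human medicine.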